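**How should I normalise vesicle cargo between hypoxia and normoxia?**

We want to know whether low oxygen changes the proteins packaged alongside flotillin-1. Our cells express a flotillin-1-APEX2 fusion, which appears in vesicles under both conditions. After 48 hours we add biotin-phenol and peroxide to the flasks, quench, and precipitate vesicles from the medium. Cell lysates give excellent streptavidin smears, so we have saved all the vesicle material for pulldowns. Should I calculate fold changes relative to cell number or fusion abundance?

**Best answer:** Blot some of that vesicle material with streptavidin-HRP first. Labelling in the flask can biotinylate cells while leaving secreted vesicles essentially unlabelled, perhaps because they are so dilute. Either denominator would then give you ratios of background.

If the lanes are blank, further concentration will not save them. Start again and pellet before labelling:

1. Remove medium from each condition before adding reagents. Clear it at 300 × g for 10 minutes, then 2,000 × g for 20.
2. Reduce the volume about tenfold by ultrafiltration and precipitate with polymer.
3. Without disturbing or lysing the pellets, give them 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for 60 seconds.
4. Stop and rinse with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then extract in quencher-containing RIPA.

The evidence for this is qualitative and may not extend to your line, so include a no-peroxide pellet for each condition in both blot and pulldown. Once both conditions label clearly above background, fusion abundance is the more relevant reference for co-packaging.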